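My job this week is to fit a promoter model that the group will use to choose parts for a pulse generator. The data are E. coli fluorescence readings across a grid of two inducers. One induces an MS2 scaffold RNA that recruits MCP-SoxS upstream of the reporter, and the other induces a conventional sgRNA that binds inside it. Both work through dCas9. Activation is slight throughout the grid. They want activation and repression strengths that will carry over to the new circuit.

Each reading arises from two events: guides load into a common supply of dCas9, and the loaded complexes then act on DNA. The activator's share is roughly Ka·A/(1 + Ka·A + Kr·R), where A and R are free activating and repressing guide concentrations and Ka and Kr are their affinities. Plain sgRNA appears to have much the higher affinity, so even leak could nearly erase activation here. Fitting independent strengths would wrongly blame a feeble activator and mislead the pulse design.

I should request a new grid with both guides on the same MS2 scaffold. The activator belongs about 81 bases upstream of the transcription start, and the repressor belongs downstream, where it still blocks despite recruiting SoxS. We need sufficient MCP-SoxS, moderate guide levels and tight promoters.

This explanation is inferred, and other groups' findings differ, so I will compare neither guide, each and both, with and without the repression site. Lost activation on induction without the site suggests competition and calls for less repressor. Weak activation only with the site, before repressor induction, suggests leak. I will fit once those checks pass and repression is confirmed.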